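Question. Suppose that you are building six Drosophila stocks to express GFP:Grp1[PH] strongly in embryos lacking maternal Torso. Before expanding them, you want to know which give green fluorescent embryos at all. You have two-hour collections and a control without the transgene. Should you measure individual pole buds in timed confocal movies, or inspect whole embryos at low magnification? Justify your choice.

Model answer. A plentiful probe is being viewed where its target should be depleted, and residual binding can then pass for real signal. This sensor can indeed remain at the poles, and even spread, without Torso, possibly by binding other lipids. A comparison of PIP3 would therefore require membrane-to-cytoplasm ratios in single buds, aligned on cycle 10 metaphase.

That error, however, requires someone to infer PIP3 from the sensor's location. Here the question is only whether GFP is present, and sensor held at the poles demonstrates expression whatever is holding it.

Inspect whole embryos at low magnification. Use the same exposure for every collection, and keep the stocks whose embryos are clearly greener than the control.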